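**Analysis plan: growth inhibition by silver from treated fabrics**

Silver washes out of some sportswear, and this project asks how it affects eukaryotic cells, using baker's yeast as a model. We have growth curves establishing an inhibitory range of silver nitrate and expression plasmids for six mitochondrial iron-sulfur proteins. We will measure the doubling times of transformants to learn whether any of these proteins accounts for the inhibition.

**Host selection comes first.** We will pilot ferredoxin in BY4741 and W303. Relying on W303 alone could conceal a target, since ferredoxin's protection against copper depends on a mild respiratory regulatory defect, the impaired Hap1 of BY4741. That precedent is narrow and may not apply to silver, so we will test for both benefit and harm. Antioxidant deletion strains are excluded because they can cancel or invert protection.

**Growth gain is the primary outcome.** At a dose that slows each host's vector control without stopping it, we will calculate ln(2)/doubling time and subtract the control rate. We will use at least three independent experiments, include untreated cultures, and also report gain divided by fold overexpression from qRT-PCR. Hosts will be analyzed separately.

**Interpretation is fixed in advance.** A benefit confined to BY4741 will count as a provisional hit, even if restoring HAP1 removes it. Important negatives in W303 will be retested using weakened alleles at a barely inhibitory dose. We will call a protein a target only after showing silver-dependent iron-55 loss and recovery of a downstream essential function on overexpression.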